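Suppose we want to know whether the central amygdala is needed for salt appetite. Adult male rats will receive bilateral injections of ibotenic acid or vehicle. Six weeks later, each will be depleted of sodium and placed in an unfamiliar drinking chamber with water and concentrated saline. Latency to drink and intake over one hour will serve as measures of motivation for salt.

Low intake indicates low motivation only if the animal is fit to drink. In male mice, bilateral diphtheria toxin A ablation of this region's GABAergic neurons makes essentially all epileptic within two months and kills over a third within four. Seizures occur especially in unfamiliar surroundings. Rats given an excitotoxin may or may not respond similarly, but a drinking record would not distinguish postictal stillness from indifference to salt.

Film both groups through a transfer to a fresh cage at six weeks and, if possible, at two months. Review unexplained deaths. Score the films blind on the modified Racine scale: 1, facial movements; 2, head nodding; 3, unilateral forelimb clonus; 4, bilateral clonus with rearing; 5, falling; 6, death. Subtle or rare seizures can escape filming.

Given seizure signs or unexplained immobility, first try synchronized video and EEG in some rats from each group, spanning transfer and drinking. Compare intake with and without seizures and recovery periods. If the rats seize, report altered salt appetite as the effect of a lesion that also causes epilepsy.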